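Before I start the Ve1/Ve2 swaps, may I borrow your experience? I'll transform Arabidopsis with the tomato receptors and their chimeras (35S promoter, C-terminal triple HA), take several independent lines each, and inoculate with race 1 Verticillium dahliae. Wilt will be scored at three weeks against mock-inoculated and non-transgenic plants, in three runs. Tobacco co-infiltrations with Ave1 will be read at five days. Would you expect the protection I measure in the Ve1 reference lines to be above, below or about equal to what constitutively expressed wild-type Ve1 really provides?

I start with what a C-terminal tag silently assumes: that the end of the protein is retained and isn't needed as a free terminus. That fails for proteins with a GPI anchor, a prenylation site or an essential terminal sorting signal. Ve1 is a receptor-like protein with a cleaved N-terminal signal peptide, a large extracellular repeat domain, one membrane helix and a short cytoplasmic tail. Triple HA adds a few kilodaltons to that tail, across the membrane from ligand recognition, and signalling is supplied by partner kinases. To reduce protection, the tag would have to disturb trafficking or partner association substantially. Receptors of this class generally tolerate even much larger C-terminal tags, so I think that unlikely.

Moving a receptor between species also assumes that the host supplies its partners. Arabidopsis has SOBIR1, BAK1 and the downstream machinery Ve1 needs, and race 1 Verticillium supplies Ave1, so that assumption holds. The tobacco assay will give a useful check that the tagged construct responds, although cell death there isn't a quantitative measure of wilt resistance.

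My remaining thought is that 35S transgenes vary in expression and sometimes silence. Averaging in silent lines would understate protection, but untagged Ve1 would face the same problem. With several independent lines, and HA available to check accumulation, an occasional non-expresser should be easy to recognise. Nor does the strong promoter inflate this comparison, because your benchmark is itself constitutively expressed Ve1.

I would expect the protection in your expressing Ve1-HA lines to be about equal to that from constitutive wild-type Ve1. At three weeks they should show clearly less wilting, yellowing and stunting than inoculated non-transgenic plants, with some variation among lines and perhaps mild symptoms relative to mocks. They are a reasonable reference for the swaps.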